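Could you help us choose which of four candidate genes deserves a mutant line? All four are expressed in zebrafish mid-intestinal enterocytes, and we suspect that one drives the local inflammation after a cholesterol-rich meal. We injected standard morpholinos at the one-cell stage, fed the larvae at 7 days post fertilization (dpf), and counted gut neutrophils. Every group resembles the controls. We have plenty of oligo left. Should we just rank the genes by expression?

Flat counts like these can arise because injected morpholino has largely worn off by day seven. Retest before ranking. Put 6 dpf larvae in fish water containing 20 µM of each oligo separately, or a matched control, for 24 hours before and throughout feeding. No carrier is needed: specialized mid-intestinal enterocytes pinocytose the oligo, and enough reaches its target for partial knockdown. Measure knockdown and count neutrophils in that segment only. Prioritize genes whose effects repeat with an independent oligo, remembering that residual protein can hide a real role.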